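Botanists use potassium iodide to learn what hydrogen peroxide does in developing petals. Repeated doses also raise the superoxide signal, nobody knows how, so changed cell shapes could come from either oxidant.

Microbiologists use aminooxyacetate to block an enzyme that makes hydrogen sulfide, yet cultures sometimes give off more. It probably also inhibits related enzymes that use sulfide up. In both cases, the reagent seems to reach beyond its intended subject.

I thought of them while reading your plan.

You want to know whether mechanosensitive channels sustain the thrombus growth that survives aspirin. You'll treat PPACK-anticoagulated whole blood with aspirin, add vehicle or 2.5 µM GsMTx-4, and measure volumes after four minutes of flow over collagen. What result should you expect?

You too are reading one mechanism from one compound, and any neighbouring process it alters will add to or offset the effect. Your neighbour is the ATP-gated channel P2X1, whose calcium responses this dose lowers by about 40%. Unlike the sulfide consumers, it promotes the outcome. I'd expect smaller thrombi, and suspect that the drop will exaggerate the mechanosensitive share, though aspirin may change by how much.

To settle it, keep aspirin throughout and add two solvent-matched arms: 1 µM NF449, to block P2X1 fully, and NF449 plus GsMTx-4. Compare these directly, as 100 × (1 − both/NF449 alone). If the peptide acts beyond P2X1 after aspirin, the combination should give the smaller volume. Report that loss as the P2X1-independent, GsMTx-4-sensitive component.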